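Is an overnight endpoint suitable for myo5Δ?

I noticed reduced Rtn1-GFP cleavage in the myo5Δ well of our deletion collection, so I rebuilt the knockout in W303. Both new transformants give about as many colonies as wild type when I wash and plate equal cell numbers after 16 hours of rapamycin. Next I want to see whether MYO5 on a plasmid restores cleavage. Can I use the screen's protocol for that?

**Best answer:** Yes, keep the protocol. You would need to redesign it if the collection copy owed its health to a suppressor and the rebuilt cells died during treatment. Your plating shows that the rebuilt cells last the whole night, which fits with Myo3 still supplying type I myosin activity.

Compare wild type carrying empty vector with the knockout carrying either empty vector or MYO5. At 16 hours, calculate free GFP/(free GFP + Rtn1-GFP) relative to wild type. A return toward the wild-type value with MYO5 indicates rescue.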